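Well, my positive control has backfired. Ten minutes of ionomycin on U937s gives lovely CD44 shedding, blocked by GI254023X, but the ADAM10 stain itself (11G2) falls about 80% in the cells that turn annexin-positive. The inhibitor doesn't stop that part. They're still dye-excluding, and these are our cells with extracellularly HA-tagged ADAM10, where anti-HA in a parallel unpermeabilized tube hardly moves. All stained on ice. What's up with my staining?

Your positive control worked, and the likeliest explanation is that 11G2 loses access to its epitope while ADAM10 stays on the surface. Internalization, ectodomain shedding or release on vesicles should take HA away too. 11G2 can almost stop staining apoptotic T cells even as shedding rises, probably because exposed phosphatidylserine draws its epitope on the disintegrin domain too close to the membrane. Ionomycin rapidly scrambles phospholipids, so the same effect is plausible, though unproven here. GI254023X blocks catalysis and wouldn't be expected to prevent scrambling.

The other possibility is that the antibodies report different pools, since 11G2 also sees endogenous ADAM10, if present, and HA may include immature tagged protein.

Three checks should sort this out:

1. Compare 11G2, anti-HA and an ectodomain polyclonal in separate tubes, each with annexin V and viability dye. Compare the same annexin-positive gate, because a whole-population HA median could hide a loss. If HA and the polyclonal both hold, masking is the likely answer.

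2. If the polyclonal falls too, biotinylate the surface on ice and blot for HA and the ADAM10 C-terminus, with actin as a leak control. Unchanged mature ADAM10 still supports masking. A falling C-terminal signal with steady HA suggests real loss of the endogenous pool, in which case use biotinylation as your readout.

3. For the mechanism, ionomycin in calcium-free buffer with 2 mM EGTA tests dependence on calcium influx, but restore calcium for annexin staining only after washing and chilling. TMEM16F knockout is the more specific test of scrambling.

If masking holds up, use anti-HA for surface abundance and keep GI-sensitive CD44 shedding for activity. Report the 11G2 drop as reduced epitope accessibility, since it isn't a validated measure of activation. Include one 11G2 tube without annexin on the next run, too, as a cheap check that bound annexin isn't itself obstructing the antibody.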